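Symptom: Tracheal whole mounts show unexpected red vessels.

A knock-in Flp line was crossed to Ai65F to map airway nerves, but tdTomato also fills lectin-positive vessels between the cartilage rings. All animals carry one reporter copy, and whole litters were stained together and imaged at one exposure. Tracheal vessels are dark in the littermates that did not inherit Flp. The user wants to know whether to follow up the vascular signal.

Assessment: Vessel labeling is misleading when Ai65F produces it without Flp, as can happen in the trachea, bladder and gut. In that case, mice carrying only the reporter have red vessels too. Here those mice have dark vessels in the same organ, with the same copy number, staining and exposure. The signal depends on the driver and should be followed up in the ordinary way.

Action: Record the tracheal vessels as Flp-dependent and show both genotypes in the figure. Use endothelial and mural cell markers to identify the labeled cells. Then perform in situ hybridization for the gene on adult trachea. Transcript in the red cells supports current expression. If none is detected, examine younger stages, because recombination is permanent and may record earlier activity.

Score unlabeled cells in those sections as well. Dividing red, transcript-positive cells by all transcript-positive cells shows how completely the cross reports expression in this tissue. If the map later extends to other organs, give each its own littermate comparison and count.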